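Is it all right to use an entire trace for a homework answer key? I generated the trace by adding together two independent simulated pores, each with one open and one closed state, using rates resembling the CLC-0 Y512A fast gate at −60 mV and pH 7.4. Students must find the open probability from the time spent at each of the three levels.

Yes, use all of it. Trimming matters in real Y512A recordings, where a slow gate often shuts both pores and lowers the apparent open probability. There you would exclude zero-current events beyond about five fast closed-time constants, roughly 50 ms.

Your simulated pores are independent and have only two states, so no slow gate exists. Even the longest zero-current events are true fast closures, and removing them would bias the answer upward. Total the times with zero, one and two pores open, then calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).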